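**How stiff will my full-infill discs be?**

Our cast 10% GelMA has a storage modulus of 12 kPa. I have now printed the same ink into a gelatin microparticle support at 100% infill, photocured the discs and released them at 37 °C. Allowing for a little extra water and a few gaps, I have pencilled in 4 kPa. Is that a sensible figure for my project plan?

**Best answer**

Divide the cast modulus by about 15–20, which gives 0.6–0.8 kPa, and allow for softer still. Small dilution and gap corrections miss most of the loss. Bath particles probably lodge in the ink and melt out, leaving pores throughout, even when the toolpath is completely filled. This factor rests on limited evidence from one formulation, so call your figure an order-of-magnitude estimate. Then measure released discs from about three print batches beside castings of the same ink, under identical conditions at 37 °C, and adopt your own ratio.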